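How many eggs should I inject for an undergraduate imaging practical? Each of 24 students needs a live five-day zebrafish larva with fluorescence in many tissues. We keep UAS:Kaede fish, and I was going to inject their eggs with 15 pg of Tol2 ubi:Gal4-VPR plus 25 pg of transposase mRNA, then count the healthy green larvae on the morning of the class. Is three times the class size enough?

Day-five survival depends heavily on the driver's DNA-binding domain. With ubiquitous Tol2 expression at your dose, Gal4-VPR leaves virtually no larvae, whereas most tolerate QF-VPR despite its identical activation domain. No sensible multiple of your class size will cover that loss. Use QF-VPR with a QUAS reporter, or keep your Kaede fish and test Gal4 under an inducible or tissue-specific promoter. These doses have not been widely checked, so rehearse once through day five with transposase included. Then divide 24 by the healthy, fluorescent fraction and add spares.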